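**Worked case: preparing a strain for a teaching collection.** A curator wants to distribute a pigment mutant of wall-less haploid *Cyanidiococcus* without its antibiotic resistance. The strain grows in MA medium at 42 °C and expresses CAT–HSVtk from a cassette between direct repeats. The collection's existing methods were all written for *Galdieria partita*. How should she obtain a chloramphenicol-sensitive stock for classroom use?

The job requires killing nearly every cell to uncover a few, and the nearest instructions come from a different genus. A gene that makes one host vulnerable to a compound need not make another equally vulnerable. If the unwanted majority is only slowed, it can still overrun the culture.

The few wanted cells here have lost the cassette by recombination between its repeats. The *Galdieria* method would suggest ganciclovir to remove the rest, but this only slightly inhibits CAT–HSVtk *Cyanidiococcus*. The difference is unexplained. The curator would get a thriving culture that was still largely resistant, and might distribute it as clean.

The drug that works in this alga is 5-fluoro-2′-deoxyuridine (5-FdU). She should transfer cells to chloramphenicol-free MA containing 10 µg/mL, with wild-type and untreated controls, and include twofold steps around that dose because her strain is new to the treatment. On day 7, she should choose a dose at which most marked cells are dead and wild type survives. That culture stays in the incubator until outgrowth at about day 21. She should deposit an isolated clone only after flanking and cassette-specific PCR confirm excision and chloramphenicol sensitivity has returned.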